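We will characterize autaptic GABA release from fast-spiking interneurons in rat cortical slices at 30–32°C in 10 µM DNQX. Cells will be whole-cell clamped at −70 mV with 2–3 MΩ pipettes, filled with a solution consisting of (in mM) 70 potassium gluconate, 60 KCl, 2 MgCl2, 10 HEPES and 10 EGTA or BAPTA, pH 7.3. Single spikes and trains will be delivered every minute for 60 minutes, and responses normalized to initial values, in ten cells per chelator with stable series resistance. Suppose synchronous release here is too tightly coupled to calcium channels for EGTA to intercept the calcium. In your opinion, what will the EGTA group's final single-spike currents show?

The final single-spike currents will probably be well below their initial amplitude, even though EGTA cannot intercept the calcium that triggers them. The size of the decline cannot be predicted closely.

Tight coupling alone would predict responses near 100%, provided that release survives an hour of dialysis. Here that is unlikely, because the pipette solution contains no ATP, GTP or phosphocreatine. At an autapse, the recorded cell is also the presynaptic cell, and its terminals lie a short axonal distance from a low-resistance pipette. The same diffusion that delivers chelator to them will remove nucleotides over tens of minutes. Vesicle priming, recycling and refilling need these, and repeated trains at 30–32°C add to the demand. Terminal mitochondria may slow the loss, but postsynaptic GABA-A receptors near the soma also tend to run down without MgATP.

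Stable series resistance does not exclude either process, and normalizing to initial values leaves the decline in the data. BAPTA may still suppress release faster and more completely, but with no low-chelator group, rundown in the EGTA cells could be misread as evidence of loose coupling.

Add about 4 mM MgATP, 0.3 mM GTP and 10 mM phosphocreatine, adjusting osmolarity, and interleave 60-minute controls with about 0.2 mM EGTA. Tight coupling should then appear as 10 mM EGTA responses that track those controls while BAPTA responses fall.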